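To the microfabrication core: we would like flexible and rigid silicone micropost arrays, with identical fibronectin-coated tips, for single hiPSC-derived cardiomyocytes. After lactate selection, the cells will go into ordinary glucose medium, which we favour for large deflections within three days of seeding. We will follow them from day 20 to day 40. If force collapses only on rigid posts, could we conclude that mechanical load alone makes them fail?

We can make both, but your whole comparison rests on one background condition, chosen for its first few days. What helps cells briefly may support them poorly over weeks, and the shortfall may emerge only in the group under most strain. Giving it to both groups doesn't cancel that.

Here the shared condition is glucose feeding, and the strain comes from rigid posts. A collapse would show that rigidity matters in that medium, but could overstate what load does alone. On polyacrylamide, cells returned to glucose can lead in size and force at day 20, yet fade and die earlier, particularly on stiff gels, while lactate medium can sustain them through day 40. Labs differ on this, and for microposts it is only a suspicion.

To settle it, order twice as many arrays. At each rigidity, leave half the cells in their selection medium, with no glucose interval: glucose-free RPMI 1640, glutamine, insulin-containing B27 and 4 mM sodium DL-lactate. Feed on alternate days, and compare force and survival through day 40. If feeding contributes, the collapse should be smaller in lactate.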